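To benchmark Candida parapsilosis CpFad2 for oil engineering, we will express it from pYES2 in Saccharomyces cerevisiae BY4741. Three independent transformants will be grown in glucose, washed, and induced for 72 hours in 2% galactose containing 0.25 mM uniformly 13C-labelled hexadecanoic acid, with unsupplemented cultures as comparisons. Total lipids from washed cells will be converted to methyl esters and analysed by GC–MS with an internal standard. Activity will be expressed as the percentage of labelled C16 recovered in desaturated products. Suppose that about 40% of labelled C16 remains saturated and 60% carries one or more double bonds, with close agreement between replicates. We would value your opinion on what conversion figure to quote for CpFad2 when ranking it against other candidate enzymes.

The labelling and replication should give a reliable account of what happens to the supplied palmitate. The difficulty lies in deciding which enzyme is responsible.

Fad2 is a Δ12-desaturase, which adds a second double bond to a chain already unsaturated at Δ9. It is not expected to act on saturated 16:0. BY4741 has its own Δ9-desaturase, Ole1, which efficiently converts palmitate to 16:1, one of this yeast's main fatty acids. The host therefore supplies the first double bond, and could plausibly give something near 60% desaturation with no CpFad2 at all. Unsupplemented cultures cannot reveal this contribution because they contain no labelled substrate, and close replicates only show that the combined process is reproducible.

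The product attributable to CpFad2 is 16:2 Δ9,12, which the host does not normally make. The labelled 16:1 and 16:2 peaks should be integrated separately, with double-bond positions confirmed and an empty-vector strain fed and induced identically. Because Fad2 enzymes generally prefer oleate, conversion of 18:1 to 18:2 is probably the more useful benchmark for oil engineering, and it can be read from the same chromatograms.

Do not quote 60%. Report C16 conversion as 100 × labelled 16:2 / (labelled 16:1 + labelled 16:2), counting any further desaturated products in both terms, alongside the equivalent C18 figure. The pooled result cannot supply that number, which could be close to zero.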